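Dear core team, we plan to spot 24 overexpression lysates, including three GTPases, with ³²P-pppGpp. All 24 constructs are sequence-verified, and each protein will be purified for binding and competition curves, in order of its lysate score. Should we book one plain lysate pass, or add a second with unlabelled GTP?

Mistaken clone identity is the common worry with small panels, but your sequencing settles it.

Your plan resembles screens in which a preliminary score decides what gets studied. Those lose real cases with modest signals. In pppGpp screens, GTP-binding proteins probably raise background and spread, leaving some selective binders below the cutoff and never retested. That is why discovery libraries merit complete passes with and without 100 µM GTP.

Such a loss requires that low scorers be dropped, and you are purifying all 24. An understated score merely moves a protein down the queue.

Book the single plain pass. Mix 10 µL lysate with 10 µL probe, incubate for ten minutes and spot about 2 µL. Order the purifications by fraction bound, and let the curves decide binding and selectivity.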